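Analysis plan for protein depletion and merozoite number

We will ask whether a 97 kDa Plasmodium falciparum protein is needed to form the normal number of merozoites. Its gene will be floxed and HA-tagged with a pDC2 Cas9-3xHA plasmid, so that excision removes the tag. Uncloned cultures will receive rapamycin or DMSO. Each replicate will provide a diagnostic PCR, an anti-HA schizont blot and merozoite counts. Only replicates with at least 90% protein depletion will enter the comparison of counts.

Calculate depletion only from a band that is lost on excision and absent from both the parent and a line expressing the same Cas9 as its only HA-tagged protein. Cas9 can still be made after selection, and we expect its bands at about 168 and 95 kDa in these cultures. Both look specific against the parent alone, and both remain after rapamycin. Including the lower one would understate depletion and could disqualify successful knockouts.

1. We will confirm from the plasmid maps that the control and edited lines received the same tagged Cas9.
2. We will verify excision by PCR in each rapamycin-treated culture.
3. Every gel will carry stage-matched schizonts from the parent, the Cas9 control and both treatments.
4. We will image the complete membrane without saturation. The Cas9 control must show its 168 kDa band, or the blot will be repeated with control material that does.
5. We will check that the target is resolved from the 95 kDa band. If it is not, we will first try longer electrophoresis, then an antibody against the target or another tag. Merged bands will not be quantified.
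6. Having identified the target by the rule above, we will measure that position in both treatment lanes, keeping both Cas9 bands outside the measurement boxes. We will subtract local background and divide each value by the lane's loading control.
7. Percentage depletion will be calculated as 100 × (1 − R/D), where R and D are the normalised target signals after rapamycin and DMSO, respectively.

Signal remaining in the Cas9 bands will never be a reason to exclude a replicate. Every replicate with confirmed excision and at least 90% depletion of the assigned target band will enter the comparison of merozoite numbers.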